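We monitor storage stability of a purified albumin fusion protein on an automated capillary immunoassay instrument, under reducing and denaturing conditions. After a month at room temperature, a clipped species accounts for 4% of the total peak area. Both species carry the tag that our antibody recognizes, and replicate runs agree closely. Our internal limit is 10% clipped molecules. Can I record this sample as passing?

Please check it without the antibody first. Sharing a tag does not ensure equal signal per molecule, so 4% of area could conceal much more clipping. The evidence comes from conventional blots of one protein, but your calculation makes the same assumption.

Run dilutions of this sample on a Coomassie gel and confirm band identities by mass spectrometry. Within the linear range, divide each intensity by its sequence-calculated mass, then calculate the clipped share of the total. If this approximate molar share disagrees with your peak percentage beyond error, calibrate each peak or change antibodies before judging the sample.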